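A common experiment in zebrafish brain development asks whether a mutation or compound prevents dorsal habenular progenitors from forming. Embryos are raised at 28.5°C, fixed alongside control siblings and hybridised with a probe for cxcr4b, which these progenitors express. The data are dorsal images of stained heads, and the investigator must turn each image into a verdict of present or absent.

Score cxcr4b at about 36 hours post-fertilisation (hpf), exclude the pineal, and confirm with brn3a at 48 hpf. This follows from the signal having two sources:

Epithalamic signal = P + H,

where P comes from pineal projection neurons and H from habenular cells.

At 28 hpf, P already forms a patch on either side of the midline, while H is zero or amounts to a few cells on the left. A normal embryo thus shows approximately P. An embryo with no progenitors and a spared pineal also shows P, so even total loss can be invisible.

To separate these cases, H must first become large. Hence wait until about 36 hpf, checking that essentially all stage-matched controls are positive, because this timing rests on limited evidence. Next, P must be removed. Outline the pineal anatomically in confocal sections counterstained for HuC/D and nuclei, and score each flanking habenula.

Finally, missing progenitors should mean missing neurons, which habenular brn3a tests. Losing both markers while retinal cxcr4b and tectal brn3a persist supports an early defect, although specification failure, delay and death all remain possible.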